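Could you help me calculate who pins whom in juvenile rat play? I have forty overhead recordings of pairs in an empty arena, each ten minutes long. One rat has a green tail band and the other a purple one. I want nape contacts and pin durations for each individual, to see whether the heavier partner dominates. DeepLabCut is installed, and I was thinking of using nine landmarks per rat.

Most people would start with multi-animal DeepLabCut, then label more frames when wrestling tracks badly. That mode drops points and exchanges identities during contact, and extra labels barely help. You would lose pins or credit the wrong rat.

Instead, set `multianimal=False` and define 18 parts, including `green_nape` and `purple_nape`, with links only within rats. Every part then gets a prediction. Label both rats by band, include lots of wrestling, and add batches of about 200 frames until held-out accuracy flattens.

The evidence is modest and mainly from mice, so compare modes on hand-labeled wrestling and quiet clips. Choose by the fraction of all true points recovered with the right rat, landmark and position. Scoring only the points predicted hides the losses.

Check for misplaced or confused landmarks, which can increase, by flagging jumps and odd body lengths. Remove intervals when either rat is absent.

Then define nape contacts by nose-to-nape distance and pins by sustained overlap and posture. Verify both against manual scoring before testing the effect of weight.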